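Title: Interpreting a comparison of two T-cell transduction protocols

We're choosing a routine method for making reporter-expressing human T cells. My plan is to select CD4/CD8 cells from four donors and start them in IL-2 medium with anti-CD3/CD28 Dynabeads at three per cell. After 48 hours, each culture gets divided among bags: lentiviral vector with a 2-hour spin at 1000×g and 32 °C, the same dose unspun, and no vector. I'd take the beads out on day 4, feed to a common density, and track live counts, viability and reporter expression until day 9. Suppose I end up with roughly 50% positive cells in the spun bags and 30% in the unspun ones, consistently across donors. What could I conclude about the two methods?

Following the vector first, your paired bags receive the same dose and the same activated cells, so they differ only in the spin and its two hours at 32 °C. Some early signal could come from carried-over reporter protein or unintegrated vector. By day 9, however, a week of division should have diluted both far below what a 20-point gap requires, and your no-vector bags set the background.

Following the cells, the beads could press on them during the spin. A bead's buoyant weight at 1000×g is roughly a few tenths of a nanonewton, which is modest for a cell, and activated T cells generally tolerate this treatment. For death alone to turn 30% into 50%, you would have to lose nearly 60% of the negative cells while sparing every positive one. That is implausible, and substantial damage would show in your live counts and viability. Some cells will also leave with the beads on day 4, but both arms share that step, and there is little reason for it to sort cells by reporter status.

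You could conclude that, at this dose and under these conditions, the spin protocol gives about 1.7 times the proportion of reporter-expressing cells, a gain of 20 percentage points. Provided viability and cumulative expansion are comparable, it also gives correspondingly more positive cells and is the better routine method. Confirm that by multiplying the positive fraction by total live yield per starting cell, allowing for any cells discarded at feeds.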